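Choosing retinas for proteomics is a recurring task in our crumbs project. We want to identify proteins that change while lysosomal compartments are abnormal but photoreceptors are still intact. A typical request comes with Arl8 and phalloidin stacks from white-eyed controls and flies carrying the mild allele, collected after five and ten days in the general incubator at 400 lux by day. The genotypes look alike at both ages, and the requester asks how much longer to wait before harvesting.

1. Change the lighting before extending the wait. Provide 2,100–2,500 lux at the vials for 12 hours daily, at 25°C. The early defect needs light, so dimly housed flies may yield tissue without it.
2. Keep the other 12 hours dark. This preserves the mutant retina for ten days, whereas constant illumination produces clusters in controls and removes the size and brightness difference.
3. Supply carotenoids in the food, because the defect also requires vitamin A.
4. Sample both genotypes on day five, six hours after lights-on. Look for Arl8 rows near control rhabdomere bases. Absent rows with few clusters call for more light, while many large clusters suggest overexposure or night leaks. The minimum useful brightness is unknown, so rely on this check.
5. Harvest siblings on the same schedule once mutants show larger, brighter spots and intact phalloidin staining. Together, these identify the stage the proteomics should describe.
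6. Pilot other mutants separately, because some degenerate within ten days at 1,200–2,000 lux even with dark nights.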